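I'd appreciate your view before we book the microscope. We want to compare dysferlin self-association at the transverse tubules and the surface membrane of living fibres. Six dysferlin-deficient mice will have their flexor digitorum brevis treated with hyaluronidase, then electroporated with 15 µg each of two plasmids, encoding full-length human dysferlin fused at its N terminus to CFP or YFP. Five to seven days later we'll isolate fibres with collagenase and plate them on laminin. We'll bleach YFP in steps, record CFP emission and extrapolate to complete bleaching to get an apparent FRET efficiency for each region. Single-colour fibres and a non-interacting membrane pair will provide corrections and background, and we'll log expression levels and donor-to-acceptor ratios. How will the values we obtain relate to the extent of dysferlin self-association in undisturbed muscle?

Bleaching YFP restores the CFP emission previously lost to acceptors within roughly 10 nm. Apparent efficiency therefore reflects the fraction of donors with a YFP partner, multiplied by the transfer efficiency within those complexes, plus chance encounters in the membrane. Your non-interacting pair estimates that last term at matched acceptor density, and the dysferlin-deficient background largely removes competition from unlabelled protein.

Might the tags make dysferlin behave abnormally? That would require them to disturb folding, targeting or the association surface. The fluorescent protein adds about 27 kDa to the end of a roughly 237 kDa protein, away from its C-terminal membrane anchor, and N-terminal fusions are standard reagents that reach the transverse tubules and respond to membrane injury. Both regions also contain the same constructs, so tagging is unlikely to create a difference between them.

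Your values should thus be a useful relative index of self-association in living muscle, though not a percentage of dysferlin in dimers. Converting them would require the efficiency within a complex, which depends on unknown tag spacing and orientation. With random pairing at equal expression, for example, only half the dimerised donors have a YFP partner.

Compare regions within each fibre at similar local expression and donor-to-acceptor ratios, treating the mouse as the replicate. Give most weight to low-expressing fibres, which are closest to native abundance. FRET above background there supports self-association in that compartment. I would book the microscope.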